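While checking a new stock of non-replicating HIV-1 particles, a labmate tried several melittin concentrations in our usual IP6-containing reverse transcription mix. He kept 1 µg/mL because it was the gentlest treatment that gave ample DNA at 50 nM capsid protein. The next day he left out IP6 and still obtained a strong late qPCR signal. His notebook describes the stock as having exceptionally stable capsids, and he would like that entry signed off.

I would hold off signing. Every tube in his optimization contained IP6, so it could reveal only which doses support synthesis. The dose needed to expose an IP6 requirement can be higher. At his particle concentration, late products can appear without added IP6 when melittin is under roughly 2.5 µg/mL. The suggested cause is that an incompletely stripped envelope stabilizes the core, an effect that calculating the dilution of packaged IP6 would miss.

First, he should omit dNTPs and check that the signal drops to background. That excludes plasmid carryover.

Second, he should fix the conditions at 50 nM capsid protein, 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 5–8 µM of each dNTP, and 1.65 mM total ribonucleotides with equimolar magnesium. Those ribonucleotide levels do not remove the need for IP6.

Third, and most importantly, he should run two parallel melittin series at 1, 2.5, 5, 10 and 20 µg/mL, one with 40 µM IP6 and one with none. Both need 16 hours at 37°C, alongside tubes lacking melittin or dNTPs.

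Fourth, he should quantify early and late DNA and divide supplemented by unsupplemented late copies for every pair. When the latter are indistinguishable from the no-dNTP tube, the quotient is only a lower limit.

Finally, he should select a concentration where the quotient has leveled off at a high value and supplemented synthesis remains robust. A sensible first choice is 10 µg/mL. If extra melittin selectively lowers the series without IP6, inadequate membrane disruption is the likely explanation for his original observation.

Support for the 2.5 µg/mL figure is only qualitative, and the mechanism is a proposal. Melittin lot, particle input and stray lipid could all shift it, so his paired series should decide.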